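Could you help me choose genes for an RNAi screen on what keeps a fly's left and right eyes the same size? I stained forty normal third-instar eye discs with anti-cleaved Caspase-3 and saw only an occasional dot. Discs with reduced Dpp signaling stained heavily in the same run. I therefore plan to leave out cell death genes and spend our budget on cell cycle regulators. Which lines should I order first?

Hold the order until you have rechecked the baseline. Caspase-3 staining can be almost empty in normal discs that contain dying progenitors. Your Dpp control shows only that you can see induced death, and forty discs all share the same marker bias.

First, divide sibling discs between anti-cleaved Caspase-3 and anti-cleaved Dcp-1 (Asp216, starting at 1:200). Use separate tubes, because both are rabbit antibodies, and add phalloidin to show the furrow.

Next, take confocal stacks and look just ahead of the furrow, where Dcp-1 can reveal an otherwise unseen band. Some labs get nearly blank discs with it too, for unknown reasons, so find out what yours show. On maximum projections, divide positive pixels in the anterior eye field by all pixels in that field, with settings and threshold fixed.

If there is signal, knock down *reaper*, *hid* and *grim* together using *optix*-GAL4. If the signal nearly vanishes, death genes belong in your screen. If both antibodies show little, you can reasonably start with cell cycle genes, although death has not been excluded.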